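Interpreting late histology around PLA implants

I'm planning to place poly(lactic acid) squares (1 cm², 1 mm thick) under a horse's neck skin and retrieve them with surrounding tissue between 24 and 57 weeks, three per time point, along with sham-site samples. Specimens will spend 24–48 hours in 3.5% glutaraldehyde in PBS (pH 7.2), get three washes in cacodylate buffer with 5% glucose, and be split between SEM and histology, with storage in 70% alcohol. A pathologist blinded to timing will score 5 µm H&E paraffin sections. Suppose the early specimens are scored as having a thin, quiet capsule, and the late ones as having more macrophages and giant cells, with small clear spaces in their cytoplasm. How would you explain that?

My first thought is about how PLA ages. Water cleaves its chains for months while the piece stays largely intact, and only later does it shed fragments small enough for cells to engulf. A quiet capsule followed by macrophages and giant cells fits that sequence. If that explanation turned out wrong despite clean shams and blinded scoring, which step would have fooled me?

I would look first at fixation. Glutaraldehyde penetrates slowly and can leave paraffin blocks brittle and sections overly eosinophilic, and a dense capsule might fix less well than sham tissue. But to mislead me, it would have to create vacuoles selectively in late specimens and also increase the apparent number of macrophages and giant cells. Every specimen gets the same fixative, 24 to 48 hours is adequate for thinly trimmed tissue, and poor fixation cannot manufacture multinucleated cells. I expect some loss of section quality at most.

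The step the shams really cannot check is what processing removes, since they contain no polymer. Alcohols and xylene extract lipid, and clearing and warm embedding can dissolve or dislodge degraded PLA, while any that remains takes up little stain. A clear space therefore does not identify its former contents. Lipid from injured subcutaneous fat could look similar, but surgical fat necrosis should be subsiding by these times. To explain a late increase it would need a fresh injury, and I would expect necrotic fat nearby.

I would read this as the expected foreign-body response to PLA as it begins to fragment, with the clear spaces most likely marking phagocytosed polymer, either unstained or lost in processing. It does not by itself imply infection or toxicity. Surface pitting and cracking on the matching SEM samples would support this, as would birefringent intracellular particles under polarised light, although amorphous or extracted polymer would show none.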